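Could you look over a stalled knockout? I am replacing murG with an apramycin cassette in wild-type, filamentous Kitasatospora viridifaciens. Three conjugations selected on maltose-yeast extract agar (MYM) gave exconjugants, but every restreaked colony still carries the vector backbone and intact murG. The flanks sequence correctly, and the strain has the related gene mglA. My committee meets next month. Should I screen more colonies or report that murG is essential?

Change the selection medium first. MglA can replace MurG, yet murG deletions can be unrecoverable on MYM, where they grow normally once established. Further screening there could leave a dispensable gene looking essential.

Repeat the conjugation on high-sucrose L-phase medium (LPMA), which contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Add 25 mM magnesium chloride and 5% horse serum after autoclaving. Incubate at 30°C and overlay after about 20 hours with apramycin (50 µg/mL) and nalidixic acid. Allow a week, keeping plates for two, and treat these timings as starting points.

Above all, stay on LPMA while restreaking and screening for resistant colonies that have lost the backbone, because murG disappears at the second crossover. Confirm its absence by sensitive PCR, since these cells carry multiple chromosomes. Then move mutants promptly to MYM, as prolonged osmotic stress can select wall-free variants.

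The evidence is qualitative and the mechanism unknown, so select on MYM in parallel to check the effect yourself.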